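Extra copies of a target gene are meant to mask familiar resistance mutations, so that an antibiotic's other targets can be found. With a drug that activates the Bacillus subtilis protease ClpP, however, resistance can arise as often as before. A mutated copy still makes subunits, which lock normal ones into inactive assemblies.

The general error is to count a defective product as a missing one, when it can still bind other molecules.

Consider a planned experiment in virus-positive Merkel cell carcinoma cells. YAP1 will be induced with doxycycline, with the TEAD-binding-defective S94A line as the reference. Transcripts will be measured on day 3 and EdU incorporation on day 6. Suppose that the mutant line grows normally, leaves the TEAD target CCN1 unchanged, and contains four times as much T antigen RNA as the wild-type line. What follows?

Here too, a defective product stands in for nothing at all. Like the faulty protease subunit, S94A keeps some binding surfaces, and normal growth and CCN1 do not show that these are idle. The resemblance stops short of mechanism, since these cells normally make no YAP1 for it to trap. For unknown reasons, and on evidence mainly from one line, S94A can raise T antigen expression while wild type lowers it. The fourfold gap might thus be a doubling and a halving, and calling it fourfold repression would exaggerate.

The size of the repression requires a neutral reference. Put GFP in the same inducible vector, and obtain L = log2(induced/uninduced) for every line. Test L(wild type) − L(GFP) and L(S94A) − L(GFP) separately, allowing for either direction. A fall confined to wild type supports TEAD dependence, and any rise with S94A should be reported as the mutant's own activity.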